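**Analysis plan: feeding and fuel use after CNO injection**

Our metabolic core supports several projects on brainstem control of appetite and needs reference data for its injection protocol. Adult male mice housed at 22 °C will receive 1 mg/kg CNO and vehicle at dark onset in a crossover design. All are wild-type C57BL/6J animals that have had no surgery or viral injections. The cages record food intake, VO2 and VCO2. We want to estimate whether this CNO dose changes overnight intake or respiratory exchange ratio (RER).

**Rationale**

In mice expressing hM3Dq in brainstem neurons, 1 mg/kg CNO can activate the circuit strongly enough to produce a torpor-like state. Feeding claims then require titration to a dose that preserves energy expenditure and body temperature. These animals have no hM3Dq, so excessive activation through that receptor cannot occur. Any action of CNO or its metabolite clozapine is the very effect we intend to estimate. We will therefore make the ordinary comparison at the single protocol dose.

**Steps**

1. Mice will have three days to adjust to the cages, followed by three days of baseline recording.
2. Treatment order will be randomised and balanced. Injection volume and clock time will be matched, with several days between sessions.
3. Records affected by leaks, sensor faults or food spillage will be flagged before treatment labels are revealed.
4. The primary outcomes will be cumulative dark-phase intake and mean dark-phase RER, calculated as VCO2/VO2.
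5. Secondary outcomes will use gas rates in ml/h. Expenditure in kcal/h will equal (3.941 × VO2 + 1.106 × VCO2)/1000, and fat oxidation in mg/h will equal 1.67 × (VO2 − VCO2).
6. Each outcome will be fitted with a mixed model containing treatment and period as fixed effects and mouse as a random effect. Hourly plots will show the time course.
7. We will report treatment differences with 95% confidence intervals. An effect will be called negligible only if its interval lies within margins agreed before recording begins.

**Interpretation**

The findings will describe the drug's effects at this dose in receptor-free males under our housing conditions. They will not establish that the dose suits mice expressing hM3Dq, because suppression driven by targeted neurons cannot appear in this cohort. Projects using that receptor will need to establish their own working doses.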